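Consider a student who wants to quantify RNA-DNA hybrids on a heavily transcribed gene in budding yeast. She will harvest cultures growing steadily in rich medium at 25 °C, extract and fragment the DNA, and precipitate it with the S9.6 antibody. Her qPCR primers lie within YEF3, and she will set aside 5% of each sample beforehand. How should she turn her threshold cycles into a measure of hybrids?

A fragment contributes to the specific signal in this assay, DRIP, only if it carries a hybrid that survives extraction and is captured in measurable quantity. Absence of signal therefore need not mean absence in the cell. At heat-shocked HSP104, DRIP shows no induction although hybrids are likely to form, and crosslinked immunoprecipitation of tagged RNase H1 is used instead.

Her target, however, is constitutive YEF3 in unstressed cells, where DRIP does detect hybrids. The ordinary calculation applies.

With efficient primers, product doubles each cycle, so starting DNA is proportional to 2^(−Ct). If input and precipitate are brought to equal volumes, their ratio is 2^(Ct input − Ct IP). The input represents 5 parts of the sample and the precipitation draws on 95, giving:

Percent input = 100 × (5/95) × 2^(Ct input − Ct IP).

This recovery includes background. A parallel sample digested with RNase H before precipitation loses its hybrids and so estimates that background. She should go ahead with DRIP alone and report the RNase H-sensitive recovery at YEF3.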